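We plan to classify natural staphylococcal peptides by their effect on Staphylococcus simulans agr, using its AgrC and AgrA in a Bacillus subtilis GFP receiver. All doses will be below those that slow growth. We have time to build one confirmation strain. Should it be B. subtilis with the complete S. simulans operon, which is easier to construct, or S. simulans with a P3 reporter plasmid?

Toxicity can masquerade as inhibition, but your dose limit deals with that. Notice instead that the easier confirmation keeps the same foreign host as the screen. Whatever a host does to an imported receptor may happen in both strains, so they can agree and still misrepresent the original species. You could end up "confirming" an activator that inhibits S. simulans.

Whether your receptor is affected needs testing, but there is a precedent. In B. subtilis, S. aureus AgrC-I responds to its native inhibitor AIP-III with about 70% of full activation, and supplying the whole operon doesn't restore inhibition. Since the cause is unknown, you can't design around it.

Build the S. simulans reporter. Meanwhile, screen each peptide alone and against the cognate AIP, flagging those that raise the first signal and lower the second. Titrate these and your other important hits in the native strain, and take both the direction and the size of the reported effects from it.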